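Can you tell where something was after you have mashed it up? Researchers who measure how many bacteria-infecting viruses enter mammalian cells face this difficulty. Viruses merely attached to the exterior turn up in the count when the cells are burst, unless they have first been coaxed off.

Ocean chemists have similar trouble with selenium in algae. Selenite from the growth medium sticks to the cells, resists plain salt water, and is logged as part of their interior. Each measurement awards one compartment the belongings of another.

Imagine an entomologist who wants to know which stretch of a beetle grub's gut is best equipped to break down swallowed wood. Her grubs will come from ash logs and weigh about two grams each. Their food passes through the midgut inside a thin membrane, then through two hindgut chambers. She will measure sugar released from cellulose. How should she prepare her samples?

Mashing each stretch would mix the food passage with its surroundings. Enzymes in the gut wall, like the attached viruses and selenite, would be counted as inside, although they probably cannot get at the wood. In one beetle, only about a fifth of midgut activity is in the passage. Whole segments there favour the midgut, and contents the hindgut. She risks picking the wrong winner too.

She should test contents and wall separately, and here the rinsings are the part to treasure. That means slitting each stretch, inner membrane included, in a tenth of a millilitre of cold buffer matched to its acidity, and gently flushing it before any grinding. Enzyme clinging to the splinters should be recovered with mild detergent and added to the fluid's total. She can then compare midgut contents with those of both hindgut chambers combined.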